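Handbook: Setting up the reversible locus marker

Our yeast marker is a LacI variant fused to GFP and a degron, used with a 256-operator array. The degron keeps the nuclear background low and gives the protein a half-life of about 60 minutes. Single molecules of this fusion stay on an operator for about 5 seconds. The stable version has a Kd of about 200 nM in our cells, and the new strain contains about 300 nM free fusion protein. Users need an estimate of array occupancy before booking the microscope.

Keep the degron and estimate occupancy in the usual way, from free concentration and affinity. Expect about 60% of sites to be filled.

Degradation matters when bound protein is destroyed about as fast as it dissociates, or faster. It then adds to the off-rate and raises the apparent Kd by the factor 1 + kdeg/koff, where kdeg and koff are the degradation and dissociation rate constants. That can badly dim a tight binder, but this variant leaves within seconds.

1. Compare the two rates. Here kdeg is ln 2 divided by 3,600 seconds, or about 0.0002 per second, while koff is about 0.2 per second. The factor is about 1.001, so turnover needs no correction.

2. Calculate occupancy as C/(Kd + C), with C the free concentration. This gives 300/(200 + 300) = 0.6, assuming independent sites. Use the cellular Kd, because affinity for naked DNA can be much tighter.

3. Convert occupancy to molecules. At two per operator, a full array holds 512, so expect roughly 300 in the spot. This is a useful guide when choosing a starting exposure.

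4. Image the strain alongside unlabelled cells with identical settings. The unlabelled cells show how much of the background is autofluorescence.

5. Integrate the background-subtracted spot intensity and the intensity of a surrounding nuclear ring. Recording both lets you tell a change in binding from a change in expression. Allow for somewhat lower fluorescence from a short-lived protein, since some GFP is destroyed before it matures.

6. Choose the shortest exposure that detects spots reliably, to limit bleaching, and begin the experiment.

There is no reason to rebuild this strain around a stable protein and a weaker promoter. Revisit the choice only if the marker is changed to one that stays bound for a substantial part of its lifetime.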